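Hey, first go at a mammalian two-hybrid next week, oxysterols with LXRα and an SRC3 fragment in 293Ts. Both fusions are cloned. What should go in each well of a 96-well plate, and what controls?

Per well, start with 50 ng UAS-luciferase, 20 ng each of Gal4-SRC3 and VP16-LXRα (or your reverse pair), and 5 ng TK-Renilla, with 0.3 µL lipid reagent. Seed 15,000 cells the day before, ideally on poly-D-lysine because 293Ts lift easily.

Run the first plate with and without about 5 ng unfused RXRα plasmid, balanced with empty vector. LXRα partners with RXR, so scarce RXR might limit recruitment. If it helps, keep it in, including in controls.

About six hours after transfection, add oxysterols at 0.1 to 10 µM in medium with stripped or lipoprotein-deficient serum. Read triplicates 20 to 24 hours later.

Include matched vehicle, 1 µM T0901317 as the positive control, each fusion with the opposite empty vector, and both empty vectors, all with and without ligand. If LXRα is your Gal4 fusion, it will respond alone, so recruitment is the signal above that. Watch for falling Renilla at high doses, which suggests oxysterol toxicity.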